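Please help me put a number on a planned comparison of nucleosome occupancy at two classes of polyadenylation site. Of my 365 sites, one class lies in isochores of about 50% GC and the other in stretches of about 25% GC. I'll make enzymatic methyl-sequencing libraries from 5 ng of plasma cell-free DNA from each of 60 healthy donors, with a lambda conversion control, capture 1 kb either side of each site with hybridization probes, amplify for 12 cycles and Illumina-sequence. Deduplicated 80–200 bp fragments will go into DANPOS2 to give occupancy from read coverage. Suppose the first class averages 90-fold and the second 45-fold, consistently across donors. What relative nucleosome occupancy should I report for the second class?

Dividing 45 by 90 gives us 0.5, but that measures occupancy only if both classes survive the workflow equally. Let's walk through it.

The conversion enzymes are there to reveal methylation, but they also turn most cytosines into bases read as thymine. Our 50% GC fragments become roughly 25% GC, and our 25% fragments roughly 13%. Probes then hold that extremely AT-rich DNA weakly, so hot washes preferentially remove it. The polymerase adds its own preference: over 12 cycles, just 6% less amplification per cycle gives about a twofold deficit. Deduplication removes surplus copies but cannot restore molecules never captured or sequenced. Finally, low-complexity converted reads map less reliably.

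Together, these losses could easily produce the entire twofold gap. They would repeat in every donor, lambda checks only conversion, and DANPOS2 simply takes the coverage we give it. AT-rich DNA can genuinely disfavour nucleosomes, but here that effect is confounded with recovery.

We should report a coverage ratio of 0.5 and no occupancy ratio, since the true value could be much nearer one. To estimate it, we need naked genomic DNA, sheared to similar lengths, taken through the same conversion, capture and amplification. We then divide 0.5 by its class ratio, and check local nucleosome protection using fragment endpoints, ideally in unconverted, uncaptured libraries.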